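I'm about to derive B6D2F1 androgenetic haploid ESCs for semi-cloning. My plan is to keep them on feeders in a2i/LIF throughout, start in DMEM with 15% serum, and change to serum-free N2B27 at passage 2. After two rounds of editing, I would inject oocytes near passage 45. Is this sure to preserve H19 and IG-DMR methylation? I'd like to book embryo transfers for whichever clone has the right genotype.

You can rely on this schedule for the line, but it does not guarantee each clone. B6D2F1 lines handled this way keep both DMRs highly methylated to about passage 60, comfortably beyond your injection date. Cells left in serum a2i/LIF gradually lose that methylation, while outgrowths begun in N2B27 cannot be passaged. Changing at passage 2 works, although it has not been shown to be the best possible moment.

Your remaining risk comes from picking clones. A minority have reduced H19 methylation, and edited siblings can differ severalfold in birth rate, in line with their methylation. The right genotype is therefore not enough.

Keep 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF in both media, make the complete medium change, and sort regularly for haploids. Bisulfite-sequence both DMRs early and freeze a stock. Repeat the assay about every ten passages and after each editing round, going back to the stock if the line slips.

Go ahead, keep several correctly edited clones, and book transfers for those highly methylated at both DMRs.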